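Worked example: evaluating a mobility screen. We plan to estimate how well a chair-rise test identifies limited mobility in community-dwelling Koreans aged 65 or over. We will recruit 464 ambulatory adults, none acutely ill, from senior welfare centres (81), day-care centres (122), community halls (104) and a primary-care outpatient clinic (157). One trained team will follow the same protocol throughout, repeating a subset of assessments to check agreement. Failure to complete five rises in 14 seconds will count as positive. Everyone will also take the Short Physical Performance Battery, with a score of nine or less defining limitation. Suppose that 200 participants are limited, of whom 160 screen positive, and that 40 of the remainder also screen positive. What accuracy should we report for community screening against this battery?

Of 264 participants without limitation, 224 screen negative, so specificity is 85%, while sensitivity is 160/200, or 80%. The battery itself includes five chair rises, so these figures describe agreement with it and are not independent validation.

Do they transfer to the community? Day-care and clinic attenders make up 60% of the sample and tend to be frailer than their neighbours. Severe limitation is easier to detect, and borderline unaffected people fail more often, so community sensitivity will probably be lower and specificity higher. Estimating those requires representative recruitment.

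Report 80% sensitivity and 85% specificity for this mixed sample only, with results by setting, leaving general community accuracy unestablished.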